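Seeing extra drinking cups on the cells of gadolinium-treated Hydra, you might assume that the animals will yield more fluid-filled vesicles. A dye assay shows no detectable gain. Whether the cups abort or the dye fails to light up is unresolved, but the cup count misleads.

Gene editing offers a similar trap. A reporter with its own promoter can mark plenty of cells that make almost no corrective protein, possibly because it interferes with the native promoter. Each readout is taken before the job is done and credited as though it were finished.

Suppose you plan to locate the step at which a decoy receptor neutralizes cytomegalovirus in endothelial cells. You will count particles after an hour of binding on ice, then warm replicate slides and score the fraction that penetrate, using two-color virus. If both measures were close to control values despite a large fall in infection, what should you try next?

Before searching further downstream, ask whether an early readout has been credited with too much. A stage can begin normally and never be completed. Your cold count, like the cups and the reporter, records a beginning, probably tethering to heparan sulfate. Particles that then fail to hold on would vanish from your penetration score, while those remaining might enter normally. You would overestimate attachment and could waste weeks on events inside the cell.

Normal binding on ice leaves attachment open, since an inhibitor can spare it yet halve the particles retained at 37°C. This rests on one decoy, so test yours. Add pretreated virus directly at 37°C for 20 minutes, switch to medium with the same treatment, and fix after another 100. Count surface and internal particles without protease, and separately score envelope-free capsids. Multiply the treated-to-control ratio of particles per cell by the corresponding ratio of penetrated fractions to estimate relative capsid delivery. Look further downstream only if relative infection is much lower than that product.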